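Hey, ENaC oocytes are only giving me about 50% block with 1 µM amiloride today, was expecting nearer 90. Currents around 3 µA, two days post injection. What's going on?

My bet is that leak makes up much of that 3 µA, since 1 µM should block αβγ ENaC by about 90%. Add 100 µM amiloride to the same oocyte and see what remains.

1. If plenty remains, it's leak or endogenous current. Recalculate block using only the amiloride-sensitive part, and try healthier oocytes with gentler impalement. Incubating in low sodium after injection limits damage from sodium loading.
2. If nearly everything disappears, your 1 µM may be weak or arriving slowly. Remake it from fresh stock and perfuse to a plateau at −60 mV or below, since depolarization weakens block.
3. If fresh drug still gives half block of the sensitive current, check your cRNAs and reinject. Channels lacking γ, or containing δ instead of α, are less sensitive.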